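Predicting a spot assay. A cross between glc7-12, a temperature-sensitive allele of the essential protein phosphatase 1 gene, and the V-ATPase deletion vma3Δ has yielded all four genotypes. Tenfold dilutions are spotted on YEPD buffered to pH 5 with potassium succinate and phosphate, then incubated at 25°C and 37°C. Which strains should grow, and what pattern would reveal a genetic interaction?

It is tempting to predict that both glc7-12 strains will fail at 37°C. However, this medium suppresses glc7-12, as it does the ubiquitin ligase allele rsp5-1. Expect the single mutant to grow clearly at both temperatures, although its colonies may be smaller than those of wild type. The double mutant should resemble vma3Δ at 25°C and grow very poorly at 37°C.

Support for this suppression is qualitative and comes from one laboratory, so first spot glc7-12 and wild type on buffered and unbuffered YEPD at both temperatures. A suppressed mutant fails only on the warm, unbuffered plate. If it never fails, check the strain and incubator.

Next, compare all four genotypes on shared pH 5 plates, using independent spores isolated at 25°C. Verify that vma3Δ strains grow poorly at pH 7.5. An interaction is indicated when the double mutant's fitness relative to wild type falls well below the product of the single-mutant values. Suppression makes this comparison possible, because a parent that could not grow would conceal any further defect.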